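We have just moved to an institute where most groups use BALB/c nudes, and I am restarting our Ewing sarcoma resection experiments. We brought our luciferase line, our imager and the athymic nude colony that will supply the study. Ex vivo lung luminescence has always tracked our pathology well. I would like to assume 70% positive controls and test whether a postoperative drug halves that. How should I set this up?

Since your own colony supplies the mice, the host strain has not changed, and you can plan on luminescence as before. The time to worry is when the same cells go into a different strain. Metastases may then be similarly common but too small to image, making histology the necessary endpoint. That effect has not appeared uniformly across laboratories, so check it with paired images and sections if you ever adopt the local mice.

For this study, proceed as follows.

1. Plan for 31 evaluable mice per arm, which gives about 80% power to distinguish 70% from 35% at two-sided 5% significance. Add enough to cover your usual losses.

2. Run the routine calibration that the imager needs after transport.

3. Resect at your established tumor volume, and then randomize to drug or vehicle.

4. Collect lungs at the usual interval, keeping the luciferin dose, exposure and positivity threshold the same.

5. Score the images without knowing the treatment, and report the difference in positive fractions with its confidence interval.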